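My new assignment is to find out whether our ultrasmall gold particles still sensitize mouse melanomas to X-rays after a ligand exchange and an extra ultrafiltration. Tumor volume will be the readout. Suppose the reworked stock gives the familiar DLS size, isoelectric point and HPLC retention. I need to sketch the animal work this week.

Ordinarily I'd copy the old irradiation delay, but those assays don't measure clearance. Metal-exchanged polysiloxanes can match on all three and stay far longer in mouse blood and tumor. For our gold, I'll count the kinetics as unknown.

I'll inject three mice per stock and measure blood gold just afterward and at 1, 4 and 24 hours. Keeping the old delay requires overlapping curves plus confirmed tumor uptake at that delay. I'll budget for a mismatch, which means mapping gold in tumor and adjacent tissue and choosing the delay from that map.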